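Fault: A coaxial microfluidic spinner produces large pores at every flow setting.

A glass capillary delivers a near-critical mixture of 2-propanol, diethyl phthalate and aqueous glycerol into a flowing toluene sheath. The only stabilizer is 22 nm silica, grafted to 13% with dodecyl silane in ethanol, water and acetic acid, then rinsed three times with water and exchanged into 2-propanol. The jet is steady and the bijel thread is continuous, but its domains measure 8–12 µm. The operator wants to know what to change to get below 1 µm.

Bring the rinsed particles to pH 7–8 in water before they enter 2-propanol. Add 0.1 M NaOH dropwise with stirring, and stop according to the meter reading. Stay well clear of pH 10, above which silica dissolves.

Three rinses leave the dispersion at roughly pH 3, and the resulting low ionization carries through the solvent exchange. No pump setting corrects that. Raising the pH can shrink domains by about an order of magnitude, although wetting measurements barely respond and extra charge might be expected to keep particles off the interface.

Prepare a replacement feed in this order.

1. Find the moles of silane by multiplying target fraction, silica mass, specific area and silanol density, then dividing by Avogadro's number. For 140 m²/g and 4 silanols/nm², use 0.12 mmol/g for 13% or 0.16 mmol/g for 17%.
2. React at 70 °C in the existing grafting mixture and complete the three water rinses.
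3. Set the pH as described above. Cross both coverages with pH 7 and pH 8, since the best values are linked. Run 13% at pH 8 and 17% at pH 7 first.
4. Pellet and resuspend in 2-propanol twice to reach 30–40 wt%. Look for unaggregated particles with a slightly more negative electrophoretic mobility than the old feed had.
5. Load the syringe with 16 wt% particles in approximately 43:21:36 by volume of 2-propanol, diethyl phthalate and 30 wt% aqueous glycerol. Spin into toluene at fixed flow rates.
6. Size the pores from axis to surface by confocal microscopy. For imaging alone, use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, as neat hexane may disintegrate the thread.

Why ionization accompanies finer domains is not established, so do not assume that still more base will help. Let the four feeds identify the best setting for this device, and screen again if the liquids change.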